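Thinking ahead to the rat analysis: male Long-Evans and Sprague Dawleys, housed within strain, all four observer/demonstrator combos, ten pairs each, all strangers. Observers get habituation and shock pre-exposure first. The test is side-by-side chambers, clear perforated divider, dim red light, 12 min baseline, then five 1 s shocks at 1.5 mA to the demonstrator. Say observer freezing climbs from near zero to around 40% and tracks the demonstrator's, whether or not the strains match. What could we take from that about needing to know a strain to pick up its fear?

A clear, perforated divider lets the observer receive squeaks, ultrasonic calls, odours and movement cues, including the sudden quiet when the demonstrator freezes. Shock pre-exposure makes observers more responsive to those signals, and near-zero baseline freezing shows that they aren't simply afraid of the chamber. Because every pair consists of strangers housed within strain, your comparison separates experience of a strain from knowing an individual.

I did wonder whether dim red light could conceal the strain difference, since rats see poorly in it, albinos especially. But that would require strain recognition to depend mainly on sight. Rats get much of their social information from smell, and yours have twelve minutes beside a perforated divider before the first shock. An unfamiliar strain's odour and calls remain fully available, so the lighting doesn't undermine the comparison.

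That result would therefore mean that these rats don't need prior experience of a strain to pick up its fear. Going from almost no freezing to around 40%, in step with a demonstrator of a strain they have never lived with, is positive evidence of transmission, and you would have it in both directions. Ten pairs per combination could miss a modest difference in strength, so give the matched versus mismatched difference with its confidence interval. For shock-experienced males of these two strains, though, you could say that strain familiarity is unnecessary.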